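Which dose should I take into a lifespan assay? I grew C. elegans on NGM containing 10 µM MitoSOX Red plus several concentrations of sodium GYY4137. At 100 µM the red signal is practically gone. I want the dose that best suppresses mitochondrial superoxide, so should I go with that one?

Don't choose yet. At those concentrations, GYY4137 can quench MitoSOX in the agar, so dark worms may simply lack working dye. The evidence is limited, so check worm-free plates, then buffer containing xanthine and xanthine oxidase. Calculate (dye with donor − donor alone) / (dye with vehicle − vehicle alone) at each dose. Values consistently under one make shared plates untrustworthy. Then pilot treating without dye, washing three times in M9, and staining briefly on identical donor-free plates. Pick your dose from those measurements, backed by an independent redox readout.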